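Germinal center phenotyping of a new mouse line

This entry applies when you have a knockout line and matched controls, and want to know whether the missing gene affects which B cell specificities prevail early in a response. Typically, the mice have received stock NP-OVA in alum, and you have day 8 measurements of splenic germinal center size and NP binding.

A quick verdict of "no effect" may be wrong: at roughly 17 or more NP per OVA, NP dominance has little room to grow.

1. Pilot conjugates near NP3-OVA and NP9-OVA in wild-type mice, because you need coexisting populations with opposite winners.
2. Immunize both genotypes with each conjugate and stain for NP and OVA binding, because competition involves both.
3. Compare each mouse's ratio of normally dominant to subdominant cells, because total size can stay constant.
4. Check that the favored specificity reverses between conjugates, because a one-way shift suggests an antigen-specific or repertoire effect.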